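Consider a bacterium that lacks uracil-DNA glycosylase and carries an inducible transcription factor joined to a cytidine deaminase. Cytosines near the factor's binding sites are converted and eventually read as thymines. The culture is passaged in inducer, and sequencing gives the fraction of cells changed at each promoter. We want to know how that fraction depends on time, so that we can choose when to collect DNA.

Unedited sites convert at rate k, and daughters inherit the change. Alone, this gives f = 1 − exp(−kt), which always rises. However, it assumes that all cells grow equally fast.

Suppose carriers grow more slowly by a fraction s, through this edit or others in their genomes. While the rest multiply by 2^g, they multiply by 2^((1−s)g). Without new editing, their odds therefore change by 2^(−sg). As costly edits build up, losses can overtake gains at every target together.

This explanation is probable but unproven. In practice, editing can peak near 24 hours and then fall despite continued induction and mild dilution. Since k and s are unknown, locate the maximum experimentally:

1. Induce at an OD600 near 1.0, diluting fivefold into fresh inducer every 12 hours.
2. Save pellets before, at and after 24 hours.
3. Sanger-sequence several strong and weak known targets, scoring each one's most edited base.
4. Sequence genomes from the peak sample.

The optimum may differ between systems. Lacking a pilot, collect at 24 hours and expect less afterward.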